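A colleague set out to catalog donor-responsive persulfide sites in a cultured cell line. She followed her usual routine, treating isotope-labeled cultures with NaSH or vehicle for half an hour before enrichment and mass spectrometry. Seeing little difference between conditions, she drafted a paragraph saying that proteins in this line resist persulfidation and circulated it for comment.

Her only treatment was one short sulfide pulse. That can leave sites essentially unmoved in cells where polysulfide would raise the majority, so resistance does not follow. She should rerun a small comparison with Na₂S₄ included, correcting ratios against unenriched input. A response to polysulfide alone would justify writing that this NaSH pulse caused no detectable increase. No response to either would put the workflow in question. She should also try longer exposures and a total-signal assay, because other groups do see overall increases after 1 to 24 hours in different cells. That disagreement remains unexplained.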